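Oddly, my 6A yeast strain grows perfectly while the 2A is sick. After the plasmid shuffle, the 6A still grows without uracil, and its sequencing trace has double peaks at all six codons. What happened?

Your 6A strain almost certainly kept the wild-type URA3 plasmid, which explains both the Ura+ growth and the double peaks. Since 2A is sick, 6A may be lethal, leaving only cells that retained wild type.

1. Grow several fresh transformants with uracil, selecting only for the mutant plasmid.
2. Spot dilutions on fresh 1 g/l 5-FOA alongside wild-type, 2A and empty-vector controls. Empty vector should not grow. Allow five days, at 25 and 30 °C.
3. Accept only colonies that fail to grow without uracil and give clean 6A traces, since recombination can restore wild type.

If none survive, confirm that the 6A protein is expressed before calling it lethal, then study it by depleting a repressible or degron-tagged wild-type copy.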